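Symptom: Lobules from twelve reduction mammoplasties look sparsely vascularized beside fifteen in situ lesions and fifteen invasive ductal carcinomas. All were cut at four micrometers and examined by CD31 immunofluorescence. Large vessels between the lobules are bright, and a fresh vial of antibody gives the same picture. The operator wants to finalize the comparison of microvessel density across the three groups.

Add CD36 in its own channel for all groups, and count each confirmed vessel positive for either marker once. Healthy lobules may contain mainly CD36-positive capillaries that neither CD31 nor von Willebrand factor reveals, however bright the larger vessels are. Keep CD31, since invasive tumor vessels express it and seldom show CD36.

Leave out adipocytes, and establish that the added profiles are capillaries by finding rows of red cells and a laminin coat. Experience varies among labs, so calculate CD36-only vessels / all vessels per group to see whether your controls were selectively undercounted.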